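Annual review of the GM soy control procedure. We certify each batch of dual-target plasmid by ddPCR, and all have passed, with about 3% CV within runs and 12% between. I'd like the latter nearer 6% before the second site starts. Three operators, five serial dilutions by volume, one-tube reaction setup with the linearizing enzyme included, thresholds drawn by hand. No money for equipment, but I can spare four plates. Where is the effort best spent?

Spend most of it on the dilutions. Five volumetric steps can accumulate considerable error that replicate wells never see. Weigh each step on an existing analytical balance and calculate the actual dilution factor. Transfer at least 50 µL, standardize mixing, and use low-bind tubes with TE containing about 50 ng/µL of soy-free carrier DNA.

Before using any plates, have one person reanalyze old runs with a single threshold rule, then sort the results by operator and reagent lot. If both targets move together while their ratio holds, suspect dilution, setup, digestion or droplet volume. A wandering ratio points to thresholds or one assay.

Check linearization too, since supercoiled plasmid can read low. Some enzymes, such as HindIII-HF and BamHI-HF in QX200 EvaGreen Supermix, may barely cut at room temperature. Other mixes may differ, so incubate about 140 ng of plasmid in yours with the enzyme, under your usual bench conditions and for 15 minutes at 37°C. Compare on a gel with uncut and fully cut plasmid.

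Use two plates, on separate days, to have each operator prepare two independent series from one stock with the new diluent, running four wells per series. Calculate results by both volume and mass. Have everyone also set up wells from one shared dilution, which separates dilution error from setup error. Include a predigested sample. If it reads higher or tighter, digest separately or, if the gel supports it, add the 37°C step before generating droplets.

Use the other two plates to confirm the revised procedure with fresh dilutions. Four runs give only a rough CV, so chart single-use aliquots of the shared dilution on routine plates and send some to the second site. If you remain near 10%, certifying the mean of three independent runs brings that mean to about 6%.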